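Diamines are added to acetoacetate-bearing polymers to tie the chains into a network. With 1,3-diaminopropane, a generous excess lowers the softening temperature, even after the surplus is stripped off. Linkers attached at one end probably curl into rings, using up sites without joining anything.

Yeast can be engineered to destroy a chosen protein when auxin is added. Very strong expression of the auxin receptor can leave more target behind than moderate expression, possibly because surplus receptor occupies the target and the disposal machinery separately. In both cases, an intermediate amount does the job best.

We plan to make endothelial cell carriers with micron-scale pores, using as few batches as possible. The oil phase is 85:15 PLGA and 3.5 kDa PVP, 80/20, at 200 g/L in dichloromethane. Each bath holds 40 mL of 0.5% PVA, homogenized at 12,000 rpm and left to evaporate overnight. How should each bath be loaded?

Economy invites pushing one input as high as possible, yet useful output often falls once competing processes take over. Here oil corresponds to the diamine or receptor, and pore size to their performance. Several milliliters per bath would give plenty of particles with hardly any useful pores, perhaps because slow hardening lets PVP escape.

Simply cutting back is not enough, however. Staying below the bath's dichloromethane saturation, about 1–1.5% v/v, undershoots. Pores are submicron at 1%, reach micron scale at 2–2.5%, and shrink or vanish from 3%.

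1. Start with 0.8 mL of oil per bath, and homogenize for one minute.
2. On first use, compare 0.6, 0.8, 1.0 and 1.2 mL, since the window rests on one formulation.
3. Evaporate, freeze-dry, wash out the PVP, and measure pores on several particles by SEM.
4. Fix the best ratio, and run additional baths when you need more material.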